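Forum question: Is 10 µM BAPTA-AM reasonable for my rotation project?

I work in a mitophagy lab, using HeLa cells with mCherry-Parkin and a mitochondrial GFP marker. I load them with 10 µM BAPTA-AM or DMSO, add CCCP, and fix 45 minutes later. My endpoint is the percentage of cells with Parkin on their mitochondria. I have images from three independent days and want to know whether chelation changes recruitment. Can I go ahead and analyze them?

Best answer: Yes, the ordinary comparison with vehicle suits your experiment.

That dose causes trouble when the endpoint is the disappearance of mitochondria. At 10 µM, BAPTA-AM can suppress general autophagy, so mitochondria may persist simply because the shared disposal route has stalled. People measuring clearance therefore need to pick a dose by blotting LC3 with and without bafilomycin A1.

You are scoring Parkin's arrival at 45 minutes. Parkin moves to mitochondria after PINK1 accumulates there, before engulfment and degradation, and it does not need autophagic flux to do so. A flux titration would not change how you read these images.

Proceed as follows:

1. Confirm that DMSO concentration, loading time and microscope settings matched between groups.
2. Hide the treatment labels and define a positive cell in advance, for example as one with clear Parkin puncta overlapping the mitochondrial marker.
3. Apply the same range of mCherry brightness to both groups, since Parkin expression affects recruitment speed. Exclude dying cells by a common rule and record how many you exclude.
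4. Count Parkin-coated mitochondria wherever they lie. Chelation can reduce perinuclear clustering, so requiring a cluster would undercount recruitment.
5. For each group on each day, calculate 100 × positive cells ÷ scored cells. Check that CCCP with DMSO gave clear recruitment and that Parkin is mostly diffuse in untreated cells.
6. Subtract the vehicle percentage from the BAPTA-AM percentage within each day. Report the three differences, their mean and a confidence interval, treating days as your replicates.

Describe the outcome as the effect of 10 µM BAPTA-AM on Parkin recruitment at 45 minutes. As with any drug, a difference would need independent support before you assigned it to the intended target. The images you already have are suitable for the question you asked.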